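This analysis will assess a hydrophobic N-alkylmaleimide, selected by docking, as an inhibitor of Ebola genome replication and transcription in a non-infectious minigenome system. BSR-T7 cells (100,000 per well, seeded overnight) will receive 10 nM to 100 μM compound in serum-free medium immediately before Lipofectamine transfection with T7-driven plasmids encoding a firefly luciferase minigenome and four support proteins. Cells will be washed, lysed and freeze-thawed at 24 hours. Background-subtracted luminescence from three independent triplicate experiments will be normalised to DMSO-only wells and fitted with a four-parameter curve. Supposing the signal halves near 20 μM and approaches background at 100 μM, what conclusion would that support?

The result would show only that the compound lowers luciferase output in these cells, with a half-maximal concentration near 20 μM. It would not establish inhibition of Ebola replication or transcription.

The difficulty is the maleimide, which reacts rapidly with accessible thiols whatever target it was docked against. A hydrophobic one should enter cells readily, and serum-free medium contains no albumin to absorb it. Assuming roughly 0.5 mL per well, 20 μM supplies about 10 nmol, whereas the cells contain roughly 1 nmol of glutathione or less. Even allowing for hydrolysis, this could deplete their glutathione and modify many proteins, so toxicity is a likely cause of signal loss over this very range.

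The signal also depends on transfection, T7 polymerase, host translation and luciferase, and the compound is present before any plasmid is expressed. Both enzymes contain cysteines. Washing will remove free compound but will not reverse covalent modification, and it will carry away detached cells. Any of these effects could give a smooth, reproducible curve falling to background, and normalising to DMSO wells will not distinguish them from the intended one.

We will therefore run the same dilutions, with the same medium and timing, against cell viability and against a T7-driven firefly luciferase plasmid that needs no viral proteins. Adding compound to lysate from untreated, luciferase-expressing cells will test for direct reporter inhibition. We will also test the corresponding succinimide, which lacks the reactive double bond, and an unrelated maleimide of similar hydrophobicity, to see whether reactivity alone accounts for the activity.

If viability or the control reporter falls alongside the minigenome signal, we will classify the effect as nonspecific. Only if both are preserved at concentrations that strongly suppress the minigenome, ideally with about a tenfold separation in half-maximal values, will we describe the compound as a candidate selective inhibitor.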